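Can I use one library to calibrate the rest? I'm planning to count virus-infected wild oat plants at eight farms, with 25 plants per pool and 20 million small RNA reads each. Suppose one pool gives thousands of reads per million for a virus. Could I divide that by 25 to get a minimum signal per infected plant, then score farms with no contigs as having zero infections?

Best answer: Viral small RNA reads arise when a plant processes viral RNA, so their number depends on both the amount present and the activity of that processing. Your division assumes that infected plants all give comparable signals. Yet pools of one grass species with similar shares of positive plants can differ a thousandfold in viral reads. A pool of mostly RT-PCR-positive plants can even give no contigs, presumably because some infected plants make very few viral small RNAs.

Your strong library shows that the virus is present at that farm, but it cannot calibrate the other seven.

Extract the oats individually and retain some tissue. Take the viruses found across all libraries and test all eight pools for each by RT-PCR, whatever their read counts. Use a positive control and an extraction blank, and sequence the bands to exclude host products. Next, test all 25 plants from each positive pool and report positives out of 25 with a binomial interval.

Until a farm without contigs has had RT-PCR, leave its number infected as undetermined.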